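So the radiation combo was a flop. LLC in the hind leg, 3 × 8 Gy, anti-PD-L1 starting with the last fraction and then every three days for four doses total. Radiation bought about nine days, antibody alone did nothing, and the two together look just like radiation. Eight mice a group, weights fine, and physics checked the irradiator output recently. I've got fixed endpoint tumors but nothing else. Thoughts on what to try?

Most likely you've run into LLC itself, which is T cell poor, myeloid rich and often resistant to PD-L1 blockade even with radiation. Your schedule was reasonable, and the nine-day delay shows that the radiation worked.

I'd consider these in order:

1. There may be too few T cells to release. Adding anti-CTLA-4, such as 9D9 at 200 µg IP every three days for three doses from the first fraction, is the first thing I'd try. Shield the draining nodes where possible, since a leg field can easily catch the popliteal and inguinal nodes.

2. Myeloid cells may be suppressing the response. If they dominate after radiation, try CXCR2 inhibition for granulocytes or CSF1R blockade for macrophages.

3. Treatment may have started too late. Irradiate at about 60 to 100 mm³ and give anti-PD-L1 at 10 mg/kg from the first fraction. That's an easy change, though I wouldn't expect it to rescue things alone.

Start by staining your fixed tumors for CD8, FoxP3, F4/80, Ly6G and PD-L1. Few CD8 cells anywhere would favor poor priming, while cells stuck at the margin or surrounded by myeloid cells would suggest exclusion or suppression. Endpoint tumors have already escaped, so treat this as a hint.

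Then compare radiation alone, radiation plus anti-PD-L1, and radiation plus both antibodies, with eight to ten mice each and an untreated reference. Add four per arm for tumor and node flow about a week after the last fraction, which is the quickest way to separate the first two explanations. If the triple works, follow up with radiation plus anti-CTLA-4 to see whether PD-L1 contributes.

If you mainly need a working combination, move to MC38 in the same mouse strain and keep LLC as your resistant comparison. That also checks your antibody.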